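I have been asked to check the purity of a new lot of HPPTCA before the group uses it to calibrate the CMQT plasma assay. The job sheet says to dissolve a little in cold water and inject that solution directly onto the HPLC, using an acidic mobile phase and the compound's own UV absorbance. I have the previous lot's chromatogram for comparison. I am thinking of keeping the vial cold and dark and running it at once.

Chilling and injecting promptly is my normal way to protect an unstable compound, but it misses most of the signal when HPPTCA is measured through CMQT labelling. There, surplus reagent needs about five hours at room temperature after acidification to build a stable peak. My vial contains no CMQT, though, and I am detecting HPPTCA itself. There is no derivative to wait for, and hours on the bench would only give the compound time to decompose. I will make the solution fresh, keep it dark at 4 °C and inject right away.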